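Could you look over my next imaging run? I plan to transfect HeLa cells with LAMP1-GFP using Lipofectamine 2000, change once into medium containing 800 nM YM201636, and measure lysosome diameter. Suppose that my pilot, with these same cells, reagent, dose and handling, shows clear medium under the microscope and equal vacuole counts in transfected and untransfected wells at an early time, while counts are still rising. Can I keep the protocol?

Yes. The concern with transfected cultures comes from informal sightings of YM201636 precipitating in the presence of transfection reagents. Ordinarily I would have you wash at least three times with complete medium and look for deposits, since HeLa cells react slightly even to 100 nM for four hours and vacuoles alone prove little.

Your pilot, as described, already answers that concern. Nothing precipitates, and the response matches untransfected cells before saturation could conceal a shortfall. Keep your single medium change, hold the reagent and dose constant, and go ahead with the diameter measurements.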